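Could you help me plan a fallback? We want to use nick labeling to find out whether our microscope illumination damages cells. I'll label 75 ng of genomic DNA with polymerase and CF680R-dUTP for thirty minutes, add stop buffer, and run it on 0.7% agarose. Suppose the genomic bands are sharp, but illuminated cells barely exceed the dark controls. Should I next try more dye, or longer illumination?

Both options assume that a sharp band in the right place contains only what you intended. Migration is a single property, and quite different molecules can match in it. A protein secreted by yeast can lose much of its chain yet look complete on a gel, because attached sugars hold the fragment back.

In your lanes, the material posing as product would come from the CF680R-dUTP itself. Its stocks contain fluorescent impurities that travel with genomic DNA, well apart from the free nucleotide. They raise the apparent incorporation in both groups, so real damage can look trivial. More dye would bring more impurity, and longer illumination would no longer test your imaging conditions.

Try cleanup first, and preferably build it into the initial run. Put every stopped reaction through a P30 gel-filtration spin column before loading. Run controls without DNA and without polymerase, each with full dye, before and after the column. Any genomic-position signal in the unpurified DNA-free lane reveals the impurity, and both purified controls should be almost empty. Then compare your groups per microgram of recovered DNA, after subtracting the no-polymerase signal.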